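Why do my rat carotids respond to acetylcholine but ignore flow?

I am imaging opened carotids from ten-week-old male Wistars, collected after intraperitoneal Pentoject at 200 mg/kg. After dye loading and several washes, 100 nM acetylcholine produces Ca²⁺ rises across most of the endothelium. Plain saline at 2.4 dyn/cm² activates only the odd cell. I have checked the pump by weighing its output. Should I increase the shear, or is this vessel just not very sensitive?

Leave the shear alone for now, because Pentoject is your likeliest culprit. It can shut down nearly the whole flow response, and washing does not restore it. Flow seems to work through acetylcholine released by the endothelium, so adding your own would skip the blocked step and make everything look fine.

Take your next arteries after gradual-fill CO₂ at your approved rate, confirming death by femoral exsanguination or another approved neck-sparing method. Use freshly made saline with 5 mM glucose and 2 mM pyruvate. Run the same agonist-free flow twice, 20 minutes apart, and expect almost every cell to join in. Then test 100 nM acetylcholine separately and report both percentages.

If your protocol requires pentobarbital, Euthatal appears to preserve the response, but check your actual product against CO₂ in a few rats, judging by flow. Do that again whenever the product changes, and record all drugs, with brand, manufacturer, batch and excipients. The brand difference comes from only one lab and its cause is unproven, so your own check matters.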